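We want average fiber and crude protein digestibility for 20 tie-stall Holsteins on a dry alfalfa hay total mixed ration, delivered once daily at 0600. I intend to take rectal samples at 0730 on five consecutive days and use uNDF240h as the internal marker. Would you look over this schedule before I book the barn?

A quick answer from those samples could put both digestibilities too low. Fecal uNDF240h can rise and fall daily, with the marker and calculated digestibilities lowest 0–4 hours after feed delivery. All hundred samples would come from that window, so their number offers no protection.

Should you be limited to one visit, come at about 1400, eight hours after feeding, and regard that time as provisional for your herd. Otherwise, book three full days, sample at 2-hour intervals day and night, and analyze one composite per cow for each 24 hours.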